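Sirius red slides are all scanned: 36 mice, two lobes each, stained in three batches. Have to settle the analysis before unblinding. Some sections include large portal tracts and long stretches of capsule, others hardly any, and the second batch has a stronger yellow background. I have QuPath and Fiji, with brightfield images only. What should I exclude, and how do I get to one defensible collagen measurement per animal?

I'd measure collagen proportionate area in QuPath: Sirius red positive area divided by analyzed tissue area, after excluding capsule and large structural tracts.

Remove the capsule by shrinking each tissue annotation by a fixed margin, say 100 µm. Exclude portal tracts and veins, including their collagen cuffs, above a fixed lumen size. About 150 µm across the short axis is reasonable. Keep small tracts, septa and perisinusoidal collagen, since these carry the disease signal. Also remove folds, tears, precipitate, blurred regions and empty lumens. If the livers are fatty, keep droplets in the denominator consistently and check whether removing them changes the result.

For the yellow background, set red and yellow color deconvolution vectors from representative slides in each batch, then try one threshold on the red channel at about 0.5 to 1 µm per pixel. Check overlays on four or five slides per batch, spanning mild to severe fibrosis. If batch two still misclassifies, train one pixel classifier on collagen, parenchyma and empty space from all three batches. Avoid adjusting individual slides.

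For each mouse, sum the positive area from both lobes and divide by their summed analyzed area. Averaging the two percentages is better if lobes differ systematically and section sizes vary widely, so choose now. Your total n is 36, and staining batch belongs in the statistical model. Have whoever holds the key confirm that groups are spread across batches, because complete confounding would require restaining spare sections together.

Before unblinding, save the script, annotations and dated rules, and specify one sensitivity analysis with large tracts included. That matters most in biliary models, where portal expansion is part of the disease.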